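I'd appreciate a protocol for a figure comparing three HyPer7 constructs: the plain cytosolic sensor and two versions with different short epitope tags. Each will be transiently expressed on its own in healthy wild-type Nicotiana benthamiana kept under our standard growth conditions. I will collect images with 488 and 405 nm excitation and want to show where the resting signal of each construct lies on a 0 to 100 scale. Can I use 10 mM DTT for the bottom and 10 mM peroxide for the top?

Yes. DTT gives a falsely high minimum in the cytosol and plasmodesmata of NahG plants, and at plasmodesmata carrying targeted ascorbate peroxidase, because it raises the ratio there. Your leaves are unstressed wild type expressing only the sensor. In that tissue DTT lowers the ratio and is a usable operational minimum, so calibrate in the ordinary way.

1. Express each construct in leaves of similar age on several plants, and image them all at the same interval after agroinfiltration.
2. Choose laser powers and detector gains that leave room for the brighter 488 nm signal after peroxide. Keep these settings throughout.
3. Prepare fresh 10 mM DTT and 10 mM hydrogen peroxide. For each construct, infiltrate matched leaves with water, DTT or peroxide. The water treatment supplies your resting reading with the same handling as the two references.
4. Image three minutes after each infiltration. Stagger the treatments so that no sample waits for the microscope.
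5. Draw cytosolic regions that avoid chloroplasts, subtract background in each channel, and calculate R = F488/F405. Average the regions within each plant and treatment.
6. For each construct, take the mean DTT ratio as Rmin and the mean peroxide ratio as Rmax.
7. Convert each plant's resting ratio using 100 × (R − Rmin)/(Rmax − Rmin).

The endpoints mean the readings obtained with those two treatments. DTT does not take the cytosolic sensor to its lowest possible ratio, and 10 mM peroxide does not saturate it, so the result is an index and not the fraction of sensor molecules oxidised. That suits your purpose of placing three constructs between consistently defined references.

Plot one point per plant for each construct, label the axis "HyPer7 oxidation index", and state in the legend that 0 and 100 are the three-minute DTT and peroxide readings.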